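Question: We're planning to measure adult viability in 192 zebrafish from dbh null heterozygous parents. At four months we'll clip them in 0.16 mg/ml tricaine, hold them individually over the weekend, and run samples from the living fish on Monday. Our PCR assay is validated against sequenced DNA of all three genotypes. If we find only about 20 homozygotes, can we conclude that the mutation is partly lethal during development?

Best answer: Most people would first suspect homozygotes being miscalled as heterozygotes, but your validated assay covers that.

Look instead at the order of events. The animals undergo a procedure, and only those that survive it enter the census. Whenever tolerance of a procedure depends on genotype, such a count combines deaths that occurred naturally with deaths caused by counting. Routine procedures escape suspicion because most animals come through them well.

You would expect 48 homozygotes, with a standard deviation of six, so 20 would be a real deficit. It wouldn't tell you when they died, however. Zebrafish lacking dbh develop normally and reach adulthood at Mendelian ratios, but the adults often die after 0.16 mg/ml tricaine. You could end up describing developmental lethality in fish that were healthy on Friday morning.

Clip the entire group at 0.08 mg/ml, which homozygotes survive. The mechanism is unknown and the dose comes from one laboratory's practice, so don't assume that anything between the two is safe. Combine 4 ml of buffered 4 mg/ml stock with 196 ml of system water, and give the fish longer to go under. Check them later on Friday and again on Saturday. Then run all 192 samples, and count every fish that was alive at clipping as having reached adulthood. If deaths after clipping cluster among homozygotes, suspect the procedure.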